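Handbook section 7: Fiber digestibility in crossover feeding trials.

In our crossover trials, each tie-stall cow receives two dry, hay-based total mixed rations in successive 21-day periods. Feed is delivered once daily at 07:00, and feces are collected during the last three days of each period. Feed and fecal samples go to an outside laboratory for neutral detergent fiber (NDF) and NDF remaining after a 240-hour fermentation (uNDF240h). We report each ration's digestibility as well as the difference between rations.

1. **Collect at 15:00 on all three days.** Eight hours after feeding should approximate the daily mean. Fecal uNDF240h and calculated digestibility generally run lowest during hours 0–4 and peak near hour 12. Using each cow as her own control does not remove that bias from the ration means.

2. **When two visits are possible, use 19:00 and the next 07:00 instead.** Averaging the 12- and 24-hour results roughly offsets the high with the low.

3. **Keep the interval from feeding identical across periods.** Otherwise, a timing difference can be confused with a ration or period effect.

4. **Pool equal dry weights by cow and period.** Composites track the average of their components and save assays.

5. **Calculate on a dry matter basis, using that period's ration.** Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].

6. **Check several cows on each ration against composites taken every 2–3 hours around the clock.** The recommended hours have a narrow evidence base. Differences that keep the same sign call for a new collection time.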